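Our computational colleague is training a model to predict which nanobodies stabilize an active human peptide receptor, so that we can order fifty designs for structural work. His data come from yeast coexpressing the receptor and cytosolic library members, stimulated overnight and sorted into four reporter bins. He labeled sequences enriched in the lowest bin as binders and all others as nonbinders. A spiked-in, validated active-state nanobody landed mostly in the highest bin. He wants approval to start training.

The validated binder sits in the brightest bin, where his rule calls it a nonbinder. The labels may therefore be backwards for the very clones we want, and the fifty designs would inherit that error.

Occupying the G protein site does not guarantee dimness. Below saturation, the change in output is approximately the change in surface receptor times the signaling fraction each receptor retains. A coexpressed stabilizer can apparently improve delivery enough to lift stimulated output twofold to beyond tenfold, leaving basal output alone. Other receptor-nanobody combinations inhibit.

Hold off on training. Titrate agonist on the validated binder and an irrelevant nanobody in the library format, and calculate background-subtracted ratios at zero and maximal dose. If enhancement holds, draw provisional positives from the bright bin, keeping those that return to control baseline in an unstimulated sort. Leave dim clones unassigned for now. Because this behavior is documented for few clones and untested as a library selection, verify a sample by retransformation, an unrelated receptor and an agonist-affinity shift before trusting the labels.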